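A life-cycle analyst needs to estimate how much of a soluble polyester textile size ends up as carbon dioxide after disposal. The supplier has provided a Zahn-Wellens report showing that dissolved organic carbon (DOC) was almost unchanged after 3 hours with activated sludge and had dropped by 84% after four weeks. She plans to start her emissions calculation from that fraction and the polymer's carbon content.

Begin with the carbon balance:

DOC lost = carbon respired + new biomass + carbon sorbed.

The early sample constrains sorption only before breakdown fragments appear. Respired carbon could therefore be far below 84%.

Sorption consumes no oxygen, so oxygen supplies the missing measurement. Follow uptake and DOC together in sealed bottles with CO₂ traps for 28 days (100–500 mg/L solids, 2.5–4 mg per mg test carbon). Divide blank-corrected uptake by the dose's theoretical oxygen demand. That fraction approximates mineralization under test conditions and is the sounder starting point for her estimate.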